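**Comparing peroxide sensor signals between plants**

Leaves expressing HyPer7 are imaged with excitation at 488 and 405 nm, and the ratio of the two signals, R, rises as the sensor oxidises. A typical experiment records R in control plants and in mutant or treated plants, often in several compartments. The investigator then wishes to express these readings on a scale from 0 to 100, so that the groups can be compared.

The usual approach sets each group's zero with dithiothreitol (DTT), which wrongly assumes that a reductant always reduces the sensor in living tissue. In salicylic-acid-depleted or peroxidase-overexpressing leaves, DTT can oxidise it. Suppose R is 1.2 and the maximum is 3.0. A floor of 0.6 gives 25%, whereas a false floor of 1.5 gives −20%.

Therefore, test 10 mM DTT against mock at three minutes in each group and compartment, and accept it only where the ratio falls. Also test compartment-targeted ascorbate peroxidase (APX) against an enzyme-free control. The single treatment giving the lowest reproducible ratio supplies Rmin. The two must never be combined.

Obtain Rmax after three minutes in 10 mM peroxide without added APX, confirming saturation. The operational index is 100 × (R − Rmin)/(Rmax − Rmin).

When any group lacks a floor, identically imaged groups with similar maxima can share an explicitly wild-type-referenced scale. With unequal maxima, report ratios relative to wild-type mock.

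How widely the reversal occurs is unknown, and DTT remains suitable wherever it matches APX.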